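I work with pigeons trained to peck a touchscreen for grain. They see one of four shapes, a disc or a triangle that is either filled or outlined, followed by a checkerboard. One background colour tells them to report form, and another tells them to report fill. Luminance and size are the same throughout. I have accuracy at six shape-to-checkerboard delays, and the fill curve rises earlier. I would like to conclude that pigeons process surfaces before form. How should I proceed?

Scores like these combine trials on which the bird saw the shape with trials on which it pecked without seeing it. A checkerboard may erase outlines more easily than filled shapes, and grain will then teach the bird to choose "outlined" whenever nothing appears. Form gets no such help, since one outline is a disc and the other a triangle.

Train a present/absent response, with half the trials empty. Interleave the shapes over delays from chance to ceiling, jittering the checkerboard's position. Calculate d′ = z(hits) − z(false alarms), using rates for each bird, shape and delay against the common empty trials, with bootstrapped intervals.

Look at intermediate delays, where differences show. If the outlines lag, thicken them or dim the filled shapes, and measure again until all four are about equally detectable. Then repeat both tasks with those settings, at shared delays that avoid floor and ceiling.

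Such matching has little direct validation, so retain detection sessions and inspect errors by shape. Even a surviving gap could reflect the different features each task needs.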